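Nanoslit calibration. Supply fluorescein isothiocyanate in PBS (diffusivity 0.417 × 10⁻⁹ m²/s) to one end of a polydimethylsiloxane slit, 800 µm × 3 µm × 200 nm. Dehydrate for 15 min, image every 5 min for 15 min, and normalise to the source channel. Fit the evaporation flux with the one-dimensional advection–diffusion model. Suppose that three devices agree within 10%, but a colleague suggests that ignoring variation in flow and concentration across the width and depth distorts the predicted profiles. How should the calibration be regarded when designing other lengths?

The slit is about 270 times longer than it is wide and 4,000 times longer than it is deep. Diffusion times (distance²/D) are roughly 0.1 ms across the depth and 20 ms across the width, against 25 min along the length. Concentration is therefore effectively uniform over each cross-section in every image. Uneven flow adds Taylor dispersion, but even at a generous 10 µm/s, the width-based Péclet number is only about 0.07, making the correction far below 1%. The one-dimensional treatment is sound. Use the fitted flux, with its 10% device spread, to design other lengths with the same cross-section, material and drying conditions.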